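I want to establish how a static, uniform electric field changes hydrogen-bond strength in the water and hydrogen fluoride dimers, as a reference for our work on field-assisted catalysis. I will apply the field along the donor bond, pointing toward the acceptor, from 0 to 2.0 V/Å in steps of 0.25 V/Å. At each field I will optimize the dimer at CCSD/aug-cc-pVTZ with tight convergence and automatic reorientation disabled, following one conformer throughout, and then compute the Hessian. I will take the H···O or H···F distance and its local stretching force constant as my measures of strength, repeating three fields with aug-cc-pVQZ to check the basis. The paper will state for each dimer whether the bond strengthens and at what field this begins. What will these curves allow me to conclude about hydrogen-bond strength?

The distance and local force constant both describe the bottom of the well. I expect a field in this direction to polarize the donor and acceptor favourably, shortening and stiffening the contact. CCSD with this basis should capture that trend, and the quadruple-zeta points should expose basis sensitivity, including electrons beginning to escape at the highest fields. But a catalysis reader will take strengthening to mean that the dimer is harder to separate, which also depends on what the field does to the fragments.

Once separated, each monomer can turn its whole dipole along the field. Within the dimer, the hydrogen bond holds the dipoles at an angle. Two aligned waters have about 3.7 D between them, against roughly 2.6 D for the dimer. Two HF molecules have about 3.6 D, against a little over 3 D for their bent dimer. A weak field should therefore stabilize the free monomers more than the complex.

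This is not negligible. One debye at 0.25 V/Å is worth about 1.2 kcal/mol, and the water dimer is bound by only about 5. Binding could thus weaken while the bond shortens and stiffens. At higher fields, straightening and mutual polarization may reverse that loss, probably sooner for HF. Following one conformer and tightening convergence cannot reveal any of this, because neither curve contains the separated state. Disabling reorientation only fixes the coordinate frame, and does not stop the molecules physically turning during optimization.

I am confident that these curves can establish where the contact contracts and stiffens, but they cannot alone give a field at which binding strengthens. I am fairly sure of the initial weakening for water, and less sure of its extent for HF.

I will keep the scan and add the dissociation energy at each field, using monomers optimized and free to align in that same field at the same level. I will also check the donor bond's final angle to the field, so that I report the orientation actually calculated. The paper will give stiffness and binding separately, with any onset of stronger binding taken from the energies.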